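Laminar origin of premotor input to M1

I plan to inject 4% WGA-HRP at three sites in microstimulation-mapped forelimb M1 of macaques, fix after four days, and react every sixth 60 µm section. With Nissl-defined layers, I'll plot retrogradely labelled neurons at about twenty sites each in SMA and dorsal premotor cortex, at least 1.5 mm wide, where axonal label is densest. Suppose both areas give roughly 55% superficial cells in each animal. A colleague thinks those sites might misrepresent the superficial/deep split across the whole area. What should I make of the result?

The reaction detects peroxidase wherever it has travelled, both in somata projecting to M1 and in axons arriving from M1. Choosing sites by axonal label therefore selects strongly interconnected territory. Because these connections are largely reciprocal, it should also capture much of the retrograde population, without selecting directly on cell depth.

Sparse margins could have a different laminar split, as the colleague suggests. However, twenty sites at least 1.5 mm wide average across individual patches and their gaps, and sparse margins contribute few cells. As a rough illustration, if the sampled territory represented two thirds of the projecting neurons, a remainder that was 40% or 70% superficial would shift the total only to 50% or 60%. Reaching 70% overall would require every remaining cell to be superficial.

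Other signal could also mislead. Dense terminal product can hide faint somata, and WGA-HRP can cross synapses. Yet directly filled neurons are usually recognisable by their outlines and proximal dendrites, and transneuronal label at four days should be comparatively weak. If the projection actually arose overwhelmingly from one tier, clearly filled somata would still cluster there. Neither effect is likely to manufacture a nearly even split.

The result can reasonably be read as it stands: SMA and dorsal premotor cortex both supply forelimb M1 from superficial and deep layers in similar proportions, about 55:45. The report should state that counts came from the densely connected zones, but that sampling is unlikely to distort the overall split materially.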